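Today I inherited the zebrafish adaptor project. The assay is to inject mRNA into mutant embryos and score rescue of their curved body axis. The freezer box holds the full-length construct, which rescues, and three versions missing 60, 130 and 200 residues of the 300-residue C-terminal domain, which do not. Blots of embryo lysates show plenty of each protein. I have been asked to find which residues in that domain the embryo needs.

I need a construct with all 300 residues gone before I start hunting for important ones. Nothing in the box tests the rest of the adaptor by itself. The shortest protein still carries a third of the domain, and a broken fold could be what stops it working. That would explain all three failures at once, and the blots would look just as they do. Taking off more might bring rescue back.

I'll pick three stop positions around the predicted boundary and inject equimolar mRNAs, with full-length and control-injected siblings alongside. I'll measure the body angle, since a yes-or-no score could hide weak rescue, and plot the correction as a percentage of full length against endpoint. Any upturn has to repeat with separate clones and clutches.

I can't say how likely that is. If it happens, the domain is dispensable for that degree of axis rescue, though adult fish might need it. If all three fail and the remainder accumulates and binds its partner, I'll move to alanine substitutions at conserved sites in the full-length adaptor.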